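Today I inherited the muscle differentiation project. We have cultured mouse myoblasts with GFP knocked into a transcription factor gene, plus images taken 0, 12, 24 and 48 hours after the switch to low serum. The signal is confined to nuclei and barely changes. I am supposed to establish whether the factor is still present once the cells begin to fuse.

These pictures can't settle it, since proteolysis could remove the factor and spare its tag. Free GFP usually diffuses out of mammalian nuclei, but I haven't checked what fragments this fusion leaves or where they go.

I'll collect cells at each imaging time, lyse them cold with protease inhibitors, and compare equal loads by anti-GFP Western blot. I need full-length fusion resolved from 27 kDa GFP. If its share of all GFP-specific signal stays high, I can use the images. Otherwise, the loading-normalized full-length band is my measure. Meanwhile, the factor's continued presence is unproven.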